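Anyone using an antibody against the Akt kinase's target motif might expect it to detect only sites with that motif. It also recognises partial matches. A candidate list restricted to full matches is therefore too short, and mutating the only listed site can leave the band in place.

Biophysicists make a comparable assumption when they follow beads on rotary motors and accept only circular tracks. Many real rotors produce smudges. Testing each track for motion in a consistent direction recovers rotors that inspection rejects.

Both fields lose true cases by selecting on a standard description, and recover them by testing behaviour.

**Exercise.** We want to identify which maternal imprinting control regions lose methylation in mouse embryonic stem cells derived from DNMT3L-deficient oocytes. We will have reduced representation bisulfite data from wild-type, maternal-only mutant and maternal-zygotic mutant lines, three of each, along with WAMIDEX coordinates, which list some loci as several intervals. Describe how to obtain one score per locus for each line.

**Solution.** The coordinates are another standard description, and enforcing them exactly would exclude any real sites that depart from it. CpGs between or beside intervals resemble the partial motifs and smudged tracks. Dropping them could leave affected loci off our list.

Catalogued boundaries can split or truncate the true region even where coverage is excellent. Almost all the Zac1 signal can sit in a gap, and roughly half of Grb10's beyond an edge.

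Test CpGs genome-wide first, then plot all covered sites around each locus, including gaps and 1–2 kb flanks. Look for about 50% methylation in wild type and severe loss in the maternal-only mutant, since zygotic loss also lowers methylation at nonimprinted sites. Merge across gaps with this pattern, and extend edges to the last adjoining CpG that shows it across replicates. With boundaries fixed, average every CpG having at least 20 reads in all samples, and report the catalogue-based score alongside.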